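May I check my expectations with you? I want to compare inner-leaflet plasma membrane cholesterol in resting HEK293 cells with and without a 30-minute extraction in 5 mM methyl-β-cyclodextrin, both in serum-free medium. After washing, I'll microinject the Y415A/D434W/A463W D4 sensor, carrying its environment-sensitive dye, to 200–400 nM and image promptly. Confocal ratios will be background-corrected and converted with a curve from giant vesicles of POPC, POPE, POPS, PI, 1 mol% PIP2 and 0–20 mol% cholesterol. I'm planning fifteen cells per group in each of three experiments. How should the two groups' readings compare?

Let's follow the cholesterol from the membrane to the ratio. Cyclodextrin stays outside and extracts from the outer leaflet, so we might wonder whether the inner leaflet is spared. But cholesterol flips between leaflets in seconds or less, and 30 minutes at 5 mM typically removes a substantial share, roughly a quarter to a half of the cell's total. Both leaflets should feel that loss. After washing, serum-free medium offers no replacement, and synthesis and internal stores are unlikely to restore so much before prompt imaging.

Next we inject the sensor, which binds the accessible cholesterol and leaves behind whatever is tightly associated with other lipids. Could diacylglycerol, absent from our vesicles, free some of that cholesterol and inflate the signal? It can in principle, but resting plasma membranes contain little, roughly a mole percent or less. To erase our difference, it would have to rise specifically in the extracted cells, by enough to offset a large cholesterol loss. We have no reason to expect that, and a modest shared contribution would shift the absolute values without reversing their order.

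Finally, the dye reports the balance of bound and free sensor, which we convert using the vesicle curve. This variant responds to low cholesterol levels, which suits the inner leaflet, but binding still falls away near the bottom of the curve. Depleted cells may land there, limiting how precisely we can state the size of the drop. Resting cells would also have to be at that floor to hide it altogether, which is unlikely with this sensor.

So we should expect the extracted cells to read clearly lower than the untreated cells, with less sensor on the plasma membrane. As a rough estimate, resting cells will read a few mol%, and treated cells may approach the detection limit. We should report these as vesicle-equivalent accessible cholesterol, giving any readings below the usable curve as upper bounds.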